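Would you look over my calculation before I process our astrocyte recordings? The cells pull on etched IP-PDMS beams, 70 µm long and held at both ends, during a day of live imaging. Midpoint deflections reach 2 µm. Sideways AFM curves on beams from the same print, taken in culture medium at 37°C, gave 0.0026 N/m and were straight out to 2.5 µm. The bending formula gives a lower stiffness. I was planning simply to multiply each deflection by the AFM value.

Go ahead with that multiplication. Trouble arises when these beams are calibrated in air and then used in liquid, where they can be about six times softer. Your curves were taken in warm medium, so they already include the effect of immersion. Dividing by six would make your forces wrong.

Use F = kδ with k = 2.6 nN/µm. Your largest deflection then corresponds to 5.2 nN and falls inside the range you found to be linear. Stiffness generally changes little over a day or two in medium, which a repeat curve at the end can confirm.

The lower calculated value is no cause for concern. Immersed beams can be three to eight times stiffer than models without prestress suggest. Keep your measurement as it stands, with no theoretical large-deflection multiplier.

As you process the recordings, measure from each beam's unloaded position, select beams with a single astrocyte attached near the middle, and look for recoil on release. Cells pulling close to an anchor need the higher stiffness at that position.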